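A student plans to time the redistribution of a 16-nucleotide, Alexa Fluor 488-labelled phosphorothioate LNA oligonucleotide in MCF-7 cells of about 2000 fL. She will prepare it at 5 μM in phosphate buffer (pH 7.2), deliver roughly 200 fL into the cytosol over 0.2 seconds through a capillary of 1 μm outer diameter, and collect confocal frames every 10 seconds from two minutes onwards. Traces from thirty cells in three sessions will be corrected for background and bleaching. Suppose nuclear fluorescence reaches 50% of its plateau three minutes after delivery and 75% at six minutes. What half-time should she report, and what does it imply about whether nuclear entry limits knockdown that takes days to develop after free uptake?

I picture the cell being punctured and gaining 10% of its volume in 0.2 seconds. That is a substantial but ordinarily tolerable injection, at near-physiological pH, leaving roughly 450 nM oligonucleotide. The membrane should reseal within seconds, and the cell begins recovering during the two-minute wait.

Could its nuclear envelope have torn and let the compound leak in? That would have to happen in many of the thirty cells to set the typical rate, which is unlikely with a fine tip placed in the cytosol. Nor do I need damage to explain the speed, since a molecule of roughly 6 kDa passes readily through nuclear pores.

Meanwhile, the oligonucleotide is spreading, binding proteins and being retained in the nucleus. Does she miss too much while waiting? The gap to the plateau halves by three minutes and again by six, matching a single exponential starting at delivery. Her first frame therefore falls at about 37% of plateau, before the midpoint.

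I would report a half-time of about three minutes, or a rate constant of 0.23 per minute. Once the compound is cytosolic, nuclear entry is far too fast to limit knockdown that takes days. The delay more likely lies in uptake and endosomal escape, with any target turnover adding to it.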